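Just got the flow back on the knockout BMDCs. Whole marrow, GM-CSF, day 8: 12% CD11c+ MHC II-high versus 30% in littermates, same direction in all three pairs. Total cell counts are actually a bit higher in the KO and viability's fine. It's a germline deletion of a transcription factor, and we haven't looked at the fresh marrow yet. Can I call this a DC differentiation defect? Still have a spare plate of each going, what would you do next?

Not yet. You have a consistent drop in the MHC II-high fraction, but that could reflect fewer DCs, poorer maturation or MHC II expression, or different starting progenitors. Calculate absolute DC numbers first, although slightly higher total counts won't cancel a fall from 30% to 12%.

I'd split each spare plate today, leaving half untreated and giving half 100 ng/mL LPS overnight. Collect floating and adherent cells, count them, and stain for CD11c, MHC II, CD11b, CD115, CD135, MerTK, Ly6G, CD86 and CD40. If LPS closes the gap, reduced spontaneous maturation is likeliest. Normal CD86 and CD40 induction with persistently low MHC II points to MHC II regulation, so save RNA for Ciita. Excess macrophages or neutrophils suggest lineage skewing.

With the next mice, count GMPs, MDPs and CDPs in fresh marrow and cDC1s and cDC2s in spleen, since a germline deletion may change what you're plating. If the balance has shifted towards GMPs, add day 14 and 21 counts in GM-CSF, because their DCs tend to peak a week or two after those from MDPs. Then mix knockout and congenic wild-type marrow 1:1 in GM-CSF and in FLT3L, using equal numbers of sorted progenitors if their frequencies differ. A deficit that persists in shared wells supports a cell-intrinsic defect, and mixed chimeras would test that in vivo.

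For now, report a reduced frequency of CD11c+ MHC II-high cells in day 8 GM-CSF cultures.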